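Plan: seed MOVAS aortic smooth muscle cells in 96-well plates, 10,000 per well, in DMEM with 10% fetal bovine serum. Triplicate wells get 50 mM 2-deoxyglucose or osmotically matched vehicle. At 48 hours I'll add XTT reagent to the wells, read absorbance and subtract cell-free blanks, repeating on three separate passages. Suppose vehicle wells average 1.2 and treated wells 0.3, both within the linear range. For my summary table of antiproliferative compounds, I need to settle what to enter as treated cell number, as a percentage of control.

The arithmetic gives 25%, but turning that into cell number assumes that a treated cell reduces as much XTT as a control cell. XTT reduction depends on a continuing supply of NADH and NADPH, much of it from glucose metabolism. 2-Deoxyglucose competes with glucose for uptake and phosphorylation, and its phosphate accumulates and inhibits glycolysis. At 50 mM, it is in twofold excess even over high-glucose DMEM, and it is still in the wells while the colour develops.

A fourfold drop in reduction per cell would explain your whole result, and even a twofold drop would mean that the true cell number is 50% of control. Effects of that order are plausible at this dose, although glutamine oxidation will sustain some signal. The drug very probably slows proliferation too, so I expect fewer cells, but the absorbance cannot separate the two effects. Being in the linear range does not help, because treated cells may have a different slope.

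I also considered whether the sugar or osmotic control could reduce the dye directly. That should be slight at culture pH, and blanks containing the matching medium remove it. Neither blanks nor osmotic matching corrects the metabolic effect.

Don't enter 25% as cell number. Record "XTT signal 25% of control; cell number not determined", with the true percentage probably higher. To fill that column, count stained nuclei or trypsinised cells in parallel wells at 48 hours, ideally with a starting count to distinguish arrest from loss. Avoid ATP or resazurin assays as substitutes, since they also depend on metabolism.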